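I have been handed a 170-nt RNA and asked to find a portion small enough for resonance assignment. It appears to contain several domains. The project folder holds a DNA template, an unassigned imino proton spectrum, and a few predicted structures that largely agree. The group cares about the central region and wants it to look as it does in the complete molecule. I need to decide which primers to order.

My instinct is to follow the predicted stems and stop at the first bad construct. But programs can agree on a stem that does not exist. A bad construct also says little about smaller ones, since half a severed helix may pair elsewhere until I remove it. I will have to find the ends by measurement.

First, I will record a fresh full-length 1D imino reference, starting with 20 mM MES, pH 6.0, and 50 mM NaCl at 298 K. The slight acidity helps expose noncanonical signals. Every sample gets the same conditions.

Second, I will order primers that delete 10, 20, 30 and 40 nt from each end simultaneously, going further if the target region allows. Residues added for transcription count as part of each construct.

Third, I will list peaks gained and lost. A single distinct newcomer raises doubt. Losing flank peaks is acceptable, but losing core peaks is not. For now, a peak is core if any shorter fragment has it at the reference position.

Fourth, I will pair those primers in other combinations for asymmetric 10-nt cuts. I must include lengths below those that misfold and watch for native peaks coming back.

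Fifth, wherever adjacent constructs straddle a change, such as surplus peaks in one and absent peaks in its shorter neighbour, I will fill the gap even if neither passes. Starting from the shorter, I will anchor one end and add residues singly, then try shortening the opposite end. I should not economise here, because one or two terminal residues can stabilise a distant hairpin.

Sixth, I will take the shortest construct with a complete core and nothing new, overlay its imino NOESY on the full-length one, and assay activity if I can. Only then will models that fit the observed noncanonical pairs guide assignment.

This rests on narrow evidence obtained without magnesium, so my scan may reveal more forgiving ends. Spectral agreement does not establish identical tertiary structure, and if this is really one domain, there may be no core to extract.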